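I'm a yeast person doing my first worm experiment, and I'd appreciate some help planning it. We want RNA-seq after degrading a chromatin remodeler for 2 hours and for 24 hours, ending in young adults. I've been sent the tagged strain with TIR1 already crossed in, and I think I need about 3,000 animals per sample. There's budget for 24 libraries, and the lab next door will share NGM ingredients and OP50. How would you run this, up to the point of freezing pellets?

I would harvest everything at the same age, after vehicle only, 2 hours of auxin or 24 hours of auxin. Those three treatments, in your strain and its TIR1-only parent, with four independently grown replicates, make 24 libraries. Request the parent now, since it controls for auxin's own effects, and ask which TIR1 you have. Wild-type TIR1 takes 1 mM IAA or K-NAA, while F79G takes about 5 µM 5-Ph-IAA.

1. Pour 10 cm NGM plates, adding auxin or an equal volume of its solvent (ethanol for IAA, water for K-NAA) at about 55°C, and store them cold and dark. Seed with 1 mL of tenfold concentrated OP50 and let them dry. Allow two plates per sample at each step.
2. Grow worms at 20°C without starvation for at least two generations. Three or four plates full of gravid adults per strain should supply each replicate.
3. Release eggs in about 1% sodium hypochlorite and 0.5 M NaOH, stopping when the adults break up, usually after 4 to 6 minutes. Wash three times in M9 buffer and rock overnight to obtain synchronized L1 larvae.
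4. Count a few drops and put 1,500 L1s on each ordinary plate. Expect young adults roughly 50 to 54 hours later.
5. At 24 hours and again at 2 hours before harvest, wash every group onto the appropriate auxin or vehicle plates, so handling is identical.
6. Harvest before embryos accumulate. Wash three times in M9 with 0.01% Triton X-100, which stops worms sticking to plastic. Remove the liquid, add 1 mL TRIzol, freeze in liquid nitrogen and store at -80°C, aiming for under 15 minutes from plate to freezing.

Do one small rehearsal to establish timing and confirm depletion at 2 hours by fluorescence or western. With wild-type TIR1, try both IAA and K-NAA on both strains and look at the animals at 24 hours before choosing, since the two can give different phenotypes and neither is consistently better. Ask where TIR1 is expressed, too, since a somatic driver leaves germline protein intact.

The main trap is developmental delay, because a few hours' difference changes thousands of transcripts. If the 24-hour treatment slows growth, start that group correspondingly earlier and match stages by vulval morphology.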